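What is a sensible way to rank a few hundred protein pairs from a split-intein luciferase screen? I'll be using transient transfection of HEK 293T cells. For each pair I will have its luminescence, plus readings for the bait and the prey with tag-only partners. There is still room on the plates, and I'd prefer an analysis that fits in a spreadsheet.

Fill the spare wells with several dozen bait–prey combinations that shouldn't interact, chosen so their controls run as low and as high as your candidates' do.

In the spreadsheet, make a column x = LOG10(bait control × prey control) and a column y = LOG10(pair luminescence). Apply SLOPE and INTERCEPT to the non-interacting rows only. Then calculate y − intercept − slope × x for all rows. This tells you how many powers of ten each pair sits above the background expected for it.

You will often see luminescence simply divided by the two controls. That amounts to forcing the slope to be one, when in these screens it is about 0.7, or fivefold more background per tenfold more product. Each tenfold step in the product therefore costs a pair an undeserved factor of about two, and the ranking ends up scarcely better than with no correction. The fitted version distinguishes real interactions from negatives better than either, although about half of real ones still won't clear your highest negative.

Flag rows whose x falls outside the negatives' span, and sort by the new column, largest first.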